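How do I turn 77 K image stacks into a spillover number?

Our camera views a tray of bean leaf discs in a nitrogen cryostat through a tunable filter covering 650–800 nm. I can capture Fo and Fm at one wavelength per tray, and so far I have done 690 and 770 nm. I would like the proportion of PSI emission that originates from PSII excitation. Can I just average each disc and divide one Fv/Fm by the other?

That quick division would count light emitted directly by PSII as energy delivered to PSI, making spillover look too large. For scale, if the true fraction were 0.25 and PSII supplied a fifth of your far-red Fm, you would calculate 0.40.

A camera sees the same mixture as any other detector. Leaf PSII emission has a drawn-out tail that is still there when PSI's band is dying away. Expect Fv/Fm to fall until roughly 750 nm and then recover, which puts your 770 nm setting on the worsening side.

Prepare more trays of matched discs, all given 30 minutes of weak far-red light before freezing so that they are in State 1. Image a fresh tray at 690 nm and at each 10 nm setting from 730 through 780 nm. Subtract the background, average within each disc, and calculate R = (Fm − Fo)/Fm. Also sweep the filter over a tray held at Fm to get its spectrum, allowing for exposure, filter transmission and camera sensitivity.

Now plot R against wavelength. **The bottom of that curve is your PSI setting.**

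It still includes some PSII, so run a least-squares fit across the far-red settings:

γ(λ) = (a + bλ)/Fm(λ)

R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI

Here γ is the PSII share, a and b describe its tail, and RI is uncontaminated PSI's Fv/Fm. You want the dip reproduced, RI under all your measurements, and 0 ≤ γ ≤ R/R690. Refit with a mildly curved, decreasing tail to test sensitivity. Avoid borrowing an isolated PSII spectrum, whose shoulder describes leaves poorly.

Your answer is S = (R/R690 − γ)/(1 − γ) at the minimum. Publish the values for γ between 0 and 0.20 beside it.

This treats 690 nm as PSII only, each photosystem's Fv/Fm as spectrally flat, and intrinsic PSI emission as unchanging. The tail is inferred from limited plant material, so trust your own minimum over my 750 nm.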